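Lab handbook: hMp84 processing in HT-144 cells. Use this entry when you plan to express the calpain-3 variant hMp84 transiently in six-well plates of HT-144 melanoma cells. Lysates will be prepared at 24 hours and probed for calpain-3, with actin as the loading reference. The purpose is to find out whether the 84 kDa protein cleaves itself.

1. Transfect sequence-verified hMp84 C42S in parallel with wild type and empty vector. This inactive mutant gives similar fragments, so a wild-type blot alone cannot establish self-cleavage.
2. Harvest attached and floating cells separately, keeping both, because wild type causes detachment.
3. Compare the 84 and roughly 60 kDa bands on one gel, checking actin so that intensities are comparable. Expect fainter mutant fragments in HT-144, which leaves room for some autolysis.
4. Record every shared fragment as forming without hMp84's own active site, and leave it out of your evidence for autolysis.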